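Dear student,

Routine heating can destroy a fragile activity while sparing the bulk material, and replication won't expose the loss. Feed mosquitoes meals containing heated plasma, and cage after cage can lack the rise in *Wolbachia* bacterial transcripts that unheated meals produce. Some blood components have been disabled in every meal, so the replicates agree.

Similarly, boil every tube of a raw plant digest, and antibodies can consistently underreport certain soluble wall sugars, probably because these precipitate with proteins. Only a portion handled differently shows that anything has gone missing.

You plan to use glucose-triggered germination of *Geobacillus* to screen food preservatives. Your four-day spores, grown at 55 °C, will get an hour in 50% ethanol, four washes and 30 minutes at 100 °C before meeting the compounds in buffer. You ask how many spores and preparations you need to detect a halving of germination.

Your samples also share one heating step, controls included. The glucose response stands to vanish as those signals do, leaving no inhibition to detect however much you count.

Unlike plasma, your spores need a treatment. Ethanol or heat alone activates them, but ethanol followed by heat leaves 5% germination or less, too little to quantify.

Keep the ethanol and washes, and drop the boiling. Pilot three independent preparations in 100 mM glucose at 55 °C, scoring 100–150 spores at zero and four hours. Then set your replication from the spread between those singly activated preparations and the counting error, √[p(1−p)/n], for a germinated fraction p among n spores.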